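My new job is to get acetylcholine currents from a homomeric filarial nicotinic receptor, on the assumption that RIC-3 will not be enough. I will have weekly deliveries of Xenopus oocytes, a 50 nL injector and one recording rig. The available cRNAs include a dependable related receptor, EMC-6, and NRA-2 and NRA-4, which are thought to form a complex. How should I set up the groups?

I notice that I am already counting two components as one because they are said to belong together. But a partnership at natural levels tells me little about an excess of both in a foreign cell. A fragment of a larger machine might obstruct the work, and making more parts costs the cell something too.

So the NRA pair might impede assembly, or take translation away from my receptor. If I only ever injected them together, a flat trace could make me cross off two useful proteins.

Helpers that each rescue a silent receptor can lose the current when combined, so the partners get separate tubes. My baseline will be receptor plus RIC-3, with NRA-2, NRA-4 or EMC-6 added singly at 12.5 ng per cRNA, and the dependable relative as a control. I will test 12 to 15 oocytes per group with 100 µM acetylcholine, all on the same days, until at least day three. The following delivery will serve to confirm the front-runner. Only then will I add a second helper, which stays if the current grows. If none works singly, pairs come next.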